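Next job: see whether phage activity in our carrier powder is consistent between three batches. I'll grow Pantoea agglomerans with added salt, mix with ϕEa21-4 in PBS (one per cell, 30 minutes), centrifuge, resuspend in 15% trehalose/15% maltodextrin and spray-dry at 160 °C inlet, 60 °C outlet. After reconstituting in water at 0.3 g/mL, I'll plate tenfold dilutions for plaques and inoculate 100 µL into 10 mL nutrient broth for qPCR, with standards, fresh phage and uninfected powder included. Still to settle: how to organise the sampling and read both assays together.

Plaque counting was developed for free virions in dilute liquid, and assumes that each plaque comes from one particle and that the diluent is harmless. This powder instead contains infected cells, some free phage and abundant carbohydrate.

The carbohydrate could slow growth or infection through osmotic stress and viscosity, but it would need to persist at many percent. The reconstituted stock is roughly 25 to 30% solids, so the broth receives only about 0.3%, and countable plaque dilutions will probably contain less. Neither trehalose nor maltodextrin should appreciably inhibit the carrier or phage at that level. Keeping the time in concentrated stock short and constant is sufficient.

The infected cells matter more for interpretation. A productive cell gives one plaque whatever its burst size, as does a free virion, so the count measures total infectious centres. Likewise, qPCR detects genomes from inactivated phage and dead cells, so activity is shown by the rise from time zero. Neither feature undermines a comparison between identically handled batches.

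The plan can therefore proceed. Reconstitute three separately weighed portions per batch for a fixed time, with all batches represented in each run, and start both assays from the same suspension. Plate promptly on one susceptible host and report plaque-forming units per gram. Sample the broth at 0, 2, 4, 6, 8 and 24 hours, processing immediately, and compare the log increase in genomes before the plateau, since endpoints can converge despite different starting activity. Fresh phage with uninfected powder provides the positive control, and uninfected powder alone gives the background.

Similar titres and similar rises, within a preset margin such as 0.5 log, indicate consistent batches. Low titre with a delayed rise indicates lost infectivity, while normal titre with a weak rise points to poor carrier recovery, which a colony count can check.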